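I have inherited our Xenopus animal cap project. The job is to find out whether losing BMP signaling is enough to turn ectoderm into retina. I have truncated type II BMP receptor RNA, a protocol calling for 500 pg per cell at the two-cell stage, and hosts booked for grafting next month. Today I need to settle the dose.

This receptor can suppress Activin/Nodal–Smad2 while only partly blocking BMP. Losing both promotes retina, so I could overcredit BMP. I'll titrate downward, blot phospho-Smad1/5/8 and phospho-Smad2 at stage 15, and divide each loading-normalized signal by its control. I want the strongest BMP inhibition that leaves phospho-Smad2 within control variation. If no dose qualifies, I'll switch reagents or report dual inhibition. Labs disagree, so I'll check three clutches.

Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so beyond caps I'd first compare with and without Activin/Nodal inhibition.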